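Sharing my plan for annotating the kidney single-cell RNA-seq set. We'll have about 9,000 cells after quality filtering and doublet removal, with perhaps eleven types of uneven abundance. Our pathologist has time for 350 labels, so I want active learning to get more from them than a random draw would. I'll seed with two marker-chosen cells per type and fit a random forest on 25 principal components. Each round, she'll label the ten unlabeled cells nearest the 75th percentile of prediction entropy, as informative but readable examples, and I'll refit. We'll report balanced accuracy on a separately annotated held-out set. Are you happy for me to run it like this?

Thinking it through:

The goal is better balanced accuracy than a random draw would give, which depends heavily on getting labels for rare and easily confused types. The plan relies on cells at the 75th percentile of entropy being the ones that supply those labels.

Several ordinary worries look small. Marker seeding gives every expected type a start, 25 components is reasonable for eleven types, and the separate test set avoids scoring on actively chosen cells. Doublet removal has also reduced the main reason to avoid very uncertain cells, although some ambiguous ones will remain.

The percentile itself is more troubling. With 9,000 cells, each round passes over roughly 2,250 that the forest finds more confusing. Early on this may matter little, because 22 seeds leave almost everything uncertain. As the forest improves, however, the real difficulties should shrink to well under a quarter of the data. The 75th percentile would then fall among cells that are already classified correctly, probably from abundant populations such as proximal tubule.

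Meanwhile, a type making up one percent of the data has only 90 cells, and with two training examples it could sit almost entirely above the query point. Further labels for common types would do little to bring it down. A random draw would give it three or four more labels on average, whereas this rule might give it none. The held-out score would not reveal that lost opportunity, since there is no comparison arm.

The selection rule should therefore change before the run. There is a substantial risk that it would only match random sampling or do worse, though the size of the loss is uncertain. Keep the seeds, forest and evaluation, but query the ten cells with the highest entropy each round. To protect readability, let the pathologist skip any uninterpretable cell and take the next in rank.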